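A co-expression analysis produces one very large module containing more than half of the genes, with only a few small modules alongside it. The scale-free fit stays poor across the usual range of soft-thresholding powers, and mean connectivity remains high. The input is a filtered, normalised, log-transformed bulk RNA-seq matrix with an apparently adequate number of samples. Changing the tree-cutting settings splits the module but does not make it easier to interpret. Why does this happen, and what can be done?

The likeliest cause is one strong source of variation that moves thousands of genes together. Tree cutting only subdivides that shared signal. Plot the sample PCA, then compare PC1 and the large module's eigengene with your metadata and QC metrics to distinguish these causes:

1. A technical gradient is likely if they track batch, RNA integrity, rRNA fraction or depth. Depth can survive normalisation because many genes' counts are not proportional to library size, so one scaling factor per sample leaves shared trends. Even if the PCA looks clean, correlate each normalised gene with log library size. Without dependence, about 95% should fall within ±2/√n for n samples. Regress out any gradient gene by gene with limma's removeBatchEffect, protecting your biological variables in the design. This cannot rescue complete confounding.
2. A major biological contrast is likely if they track tissue, treatment or cell type markers. The module is then real. To see beneath it, adjust for that factor or build consensus modules across groups, ideally with at least 20 samples each.
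3. Outliers are likely if a few samples drive the eigengene. Remove demonstrable failures and use bicor with maxPOutliers = 0.05.

Also check that you filtered on expression or variance, because selecting differentially expressed genes produces exactly this pattern.

Rebuild as a signed network, aiming for a fit near 0.8 and mean connectivity below a few hundred. If the driver remains unidentified, try removing the first few principal components, accepting some loss of biology. If it is biology you want to keep, accept the poor fit and use a signed power of 12 for more than 40 samples, or 14 to 18 for fewer.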